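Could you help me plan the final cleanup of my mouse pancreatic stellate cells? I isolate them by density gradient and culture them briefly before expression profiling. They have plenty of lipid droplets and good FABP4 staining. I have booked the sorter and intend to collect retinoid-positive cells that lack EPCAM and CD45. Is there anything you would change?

Add positive selection for SCA1. Your present checks can miss mesothelial cells, which may be a third of the culture. That estimate has little evidence behind it, so measure yours.

At harvest age, count GPM6A-positive mesothelium and SCA1-positive fibroblasts among all nucleated cells, and run qPCR for Msln, Upk1b and Dpt. If mesothelium is appreciable, collect retinoid-positive, SCA1-positive cells, excluding F4/80, CD31 and CD45. Then repeat both tests. You want GPM6A-positive cells to be rare, Msln and Upk1b sharply reduced, and Dpt preserved.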